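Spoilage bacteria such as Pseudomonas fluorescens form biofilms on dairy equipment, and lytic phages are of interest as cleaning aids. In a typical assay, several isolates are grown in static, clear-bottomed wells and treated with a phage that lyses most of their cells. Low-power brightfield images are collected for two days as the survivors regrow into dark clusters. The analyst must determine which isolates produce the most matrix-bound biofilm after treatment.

A cluster is not proof of matrix. Following lysis, poor matrix producers may gather into broad aggregates that good producers lack, so simple thresholding can rank the weakest isolates highest. This behavior is known from one Vibrio species with one phage and must be checked in any other organism.

The deciding control is a matrix-null strain, grown with and without phage throughout the assay. Pseudomonads often have redundant matrices, so several synthesis genes may need deleting.

Process all images by inversion, local contrast normalization, Gaussian blurring, fixed thresholding, and median filtering. If the treated null yields objects larger than true colonies, place an area limit between the two populations and impose it on all isolates. Biomass is the summed inverted intensity of the remaining objects, and aggregates are tabulated separately. In wells withheld from calibration, the null should read near zero while real colonies persist. Confirm the ranking at neighboring limits and with a matrix stain.

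If the null forms nothing, no limit is needed. Continuous films or overlapping sizes call for matrix labeling.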